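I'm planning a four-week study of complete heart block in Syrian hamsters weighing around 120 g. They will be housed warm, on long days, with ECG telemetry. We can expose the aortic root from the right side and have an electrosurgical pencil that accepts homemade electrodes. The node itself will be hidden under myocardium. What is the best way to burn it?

Torpor could confuse a hamster's heart rate, but your housing should prevent it. I'd think harder about the hidden target, which tempts people to spear it. Metal energized inside tissue often sticks fast, and pulling it free can rupture a structure that carries blood.

A needle might therefore cost you hamsters before telemetry begins. It can cause fatal cardiac tears in rats, though not in every lab's hands, and in your species this is only a suspicion.

Borrow the rat solution, which achieves lasting block from outside. Polish a wire of about 0.8 mm to a dome and rest it between the aortic fat pad and the aorta. Avoid 2 mm tips, which usually kill even 200 g rats by touching that vessel. Your animals are smaller, so confirm the landmarks in a cadaver and go narrower if necessary. Pilot coagulation settings from below the rat's 20 W for 5 seconds, examine any deaths for bleeding, and judge by four-week block among all hamsters used.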